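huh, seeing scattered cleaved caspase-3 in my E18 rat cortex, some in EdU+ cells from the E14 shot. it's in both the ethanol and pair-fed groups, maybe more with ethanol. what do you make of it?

Scattered cleaved caspase-3 is normal in E18 cortex, so I'd expect some in both groups. Ethanol could plausibly increase it, but sparse events are hard to judge by eye. The EdU overlap alone isn't worrying, since an E14 pulse labels many cells and their descendants.

I'd work through it in this order:

1. Check that the cells are really apoptotic. Look for condensed or fragmented nuclei and confirm the overlap in z-stacks. Red blood cells glow in several channels and can mimic double positives.
2. Count blind in matched sections, separating the proliferative zones, intermediate zone, subplate and cortical plate. Use several sections per embryo and litter as your n, normalizing to area or nuclei because ethanol can thin the cortex.
3. Compare the caspase-positive fraction of EdU-positive and EdU-negative cells within each zone. A similar rise in both with ethanol suggests a general effect, while a disproportionate rise in labeled cells suggests that cohort is vulnerable.
4. If labeled cells also die disproportionately in pair-fed animals, consider EdU toxicity. Compare with uninjected tissue, and lower the dose next time if they differ.

If the ethanol difference holds, confirm it with TUNEL on adjacent sections. Caspase staining only catches a brief window, so postnatal EdU counts would help show whether there's a lasting deficit.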